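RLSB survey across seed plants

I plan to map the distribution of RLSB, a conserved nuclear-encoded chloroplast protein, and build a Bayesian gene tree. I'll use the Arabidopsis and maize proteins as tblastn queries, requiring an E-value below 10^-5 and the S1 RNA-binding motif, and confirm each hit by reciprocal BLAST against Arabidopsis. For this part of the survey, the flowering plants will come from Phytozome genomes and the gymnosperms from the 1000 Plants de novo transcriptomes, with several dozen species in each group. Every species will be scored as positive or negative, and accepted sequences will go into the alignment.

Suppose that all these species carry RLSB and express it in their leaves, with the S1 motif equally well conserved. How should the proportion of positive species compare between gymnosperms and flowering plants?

The flowering plants should score close to 100% positive, while the gymnosperms will probably score somewhat lower, even though the true proportion is 100% in both. The size of the gap cannot be predicted from the information given, and it may be only a few species.

The reason is that the two groups are searched in different kinds of data. A genome assembly usually contains a gene regardless of its expression, and tblastn can find it even if it has not been annotated. A de novo transcriptome contains it only if the sampled tissue supplied enough reads and the assembler joined them correctly. Expression in leaves does not guarantee that. The 1000 Plants assemblies generally come from one or a few samples at modest depth, and an RNA-binding regulator is likely to be far less abundant than the major photosynthetic transcripts, particularly in mature foliage.

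Your criteria will accept a partial transcript, which helps, but it must include the S1 motif and be long enough to pass both searches. A missing contig, or one that ends before the motif, gives a negative. Even a 10% failure rate, as an illustration, would produce about four false absences among forty gymnosperms. Genomes have gaps too, but usually miss fewer genes, so the errors fall mainly on one group and could resemble lineage-specific loss. Reciprocal BLAST removes wrong hits but cannot restore missing ones.

Score these species as "not detected", and compare assembly completeness using conserved single-copy genes. For each negative, search the raw reads with RLSB from its closest available relative, then try targeted reassembly, a genome or RT-PCR. Including flowering plant transcriptomes from the same collection would make the comparison fairer. The accepted sequences can still go into the gene tree, but a lower gymnosperm detection rate would not by itself be evidence of gene loss.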